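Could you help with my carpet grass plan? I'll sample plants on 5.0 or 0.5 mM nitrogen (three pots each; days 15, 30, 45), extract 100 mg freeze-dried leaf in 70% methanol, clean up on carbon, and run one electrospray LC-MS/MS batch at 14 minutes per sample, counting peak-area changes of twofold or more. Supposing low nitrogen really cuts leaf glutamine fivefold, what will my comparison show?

You should see glutamine peak areas in low-nitrogen leaves at about one fifth of the control values, on each date when the reduction is present. Electrospray response can drift during a batch, but it would have to favour the low-nitrogen samples by about 2.5-fold to pull that difference below your cutoff. Your 18 samples take just over four hours, during which variation of roughly 10–20% is more realistic. Even if that all worked against you, the difference would still be about fourfold, and mixing the injection order spreads it across both groups. The straightforward expectation holds, and glutamine should show a roughly fivefold drop that comfortably clears your twofold threshold.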